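A plant pathologist expects a good resistance gene to bring down the overall disease score. But a gene can cut viral load and yellowing while leaving leaves curled, and the curling keeps the combined score high.

Similarly, cultured cells classed as dividing before a stress include many that then stop and survive well. Their presence flatters that class and shrinks the apparent benefit of resting. Both numbers lump unlike things together.

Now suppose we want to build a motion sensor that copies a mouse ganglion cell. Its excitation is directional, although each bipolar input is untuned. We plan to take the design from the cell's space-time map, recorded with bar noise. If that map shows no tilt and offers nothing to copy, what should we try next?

Notice that we would be reading components from their total, where individual peculiarities wash out. The map is our disease score, and input shapes are the symptoms nobody scored. Longer recording won't separate them, and we might discard a perfectly good template.

Modelled inputs need no kinetic differences to give nearly as much selectivity. Size, orientation or surround will do, without any distinctive trace in that map. So make single-input mapping the centre of the project. Image glutamate in small regions under bars of several orientations, and fit each input in space and time. Sum the fits to predict held-out motion responses, then equalise one property at a time. Copy whichever properties the selectivity depends on.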